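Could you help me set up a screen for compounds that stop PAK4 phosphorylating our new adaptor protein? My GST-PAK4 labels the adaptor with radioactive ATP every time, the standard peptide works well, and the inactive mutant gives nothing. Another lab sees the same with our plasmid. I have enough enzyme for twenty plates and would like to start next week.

Normally you would miniaturise this reaction straight away, but you could end up screening against an activity that untagged PAK4 lacks. GST preparations can gain substrates while passing both your controls, and the other lab shares your fusion.

First cleave half a batch, remove the tag and protease, and mock-treat the remainder. Test equimolar amounts on adaptor and standard peptide together, keeping reactions linear. Subtract background and divide adaptor counts by peptide counts. If that ratio holds, screen with cleaved enzyme. If only adaptor labelling vanishes, postpone the screen, because your signal depends on the tagged preparation.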